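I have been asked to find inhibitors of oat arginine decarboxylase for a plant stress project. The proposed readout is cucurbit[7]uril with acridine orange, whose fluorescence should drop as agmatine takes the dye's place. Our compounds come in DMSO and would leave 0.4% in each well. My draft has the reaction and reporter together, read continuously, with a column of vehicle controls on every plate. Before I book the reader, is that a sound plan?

It may be, but I need one plate to find out. With cucurbit[6]uril and DSMI, DMSO at around this level dims the complex and takes away most of the window. It probably competes for the cavity, though that isn't settled. My pair could be far more tolerant, so this is a risk to test. Vehicle columns would not rescue me, since they only correct an offset.

I'll leave out the enzyme and read the reporter at 0, 0.005, 0.015, 0.05, 0.15, 0.4 and 0.5% DMSO. Each level gets triplicates with and without the amount of agmatine I expect to make. The gap between those readings is my window.

I shouldn't dilute by reflex, because that costs reagents, a transfer and my continuous traces. If the gap at 0.4% stays near its solvent-free size and well above noise, I'll keep my draft. If it shrinks badly, I'll use water for compounds that dissolve in it, or react separately and dilute to the highest harmless DMSO level. Then I'll screen once agmatine is detectable and the Z-factor exceeds 0.5.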